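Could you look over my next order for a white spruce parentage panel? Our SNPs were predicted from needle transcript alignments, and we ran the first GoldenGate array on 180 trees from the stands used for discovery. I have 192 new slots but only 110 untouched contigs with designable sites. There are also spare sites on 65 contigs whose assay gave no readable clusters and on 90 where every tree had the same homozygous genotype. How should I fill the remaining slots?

Take the 65 contigs with unreadable assays alongside the 110 untouched ones, and use the monomorphic group only for the last 17 slots.

An unreadable assay probably had an intron or another variant under an oligo. Choose a site whose oligos avoid the old positions, and its prospects should be about as good as those on a fresh contig. A clean assay with one genotype suggests that the alignment misled you. The erroneous reads or rare haplotype behind that prediction may also support the spare sites, so ranking by design score alone would miss the risk.

If about half your first assays became markers, budget two assays per marker for untouched or failed contigs and three for monomorphic ones. Within each group, prefer sites with more than two minor-allele reads, ideally from different trees. That cutoff is sensible but untested, and it favours common alleles.

The evidence for this ranking is thin, and short exons or dense polymorphism could make failures recur. After the run, compare assay success and the polymorphic fraction across the three groups.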